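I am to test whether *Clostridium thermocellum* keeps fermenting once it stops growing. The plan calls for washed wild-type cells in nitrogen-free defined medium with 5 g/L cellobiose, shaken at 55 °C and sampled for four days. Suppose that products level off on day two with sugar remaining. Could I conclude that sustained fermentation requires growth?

The cells would be both non-growing and deprived, and I would be crediting everything to the first condition. Organisms short of one ingredient can fail with food all around them. Nematode larvae arrest on modestly diluted heat-killed bacteria while tolerating far thinner live rations, probably because heating destroys some nutrient.

My missing ingredient is nitrogen. Its omission stalls this organism after roughly 24 hours with half the cellobiose left, possibly because pyruvate-forming enzymes depend on ammonium. So no, I could be mistaking my medium's shortcoming for a rule of physiology.

A fair test keeps urea and limits sulfur. I'll drop sodium sulfate, swap other bulk sulfates for chlorides, and lower cysteine from 0.1 to 0.01 g/L. After about one doubling the optical density should flatten, and only later samples will count. Rates and yields will rest on cellobiose actually fermented, meaning moles consumed less half the moles of glucose released. Since activity fades quickly at 55 °C even so, I'll report each interval separately.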